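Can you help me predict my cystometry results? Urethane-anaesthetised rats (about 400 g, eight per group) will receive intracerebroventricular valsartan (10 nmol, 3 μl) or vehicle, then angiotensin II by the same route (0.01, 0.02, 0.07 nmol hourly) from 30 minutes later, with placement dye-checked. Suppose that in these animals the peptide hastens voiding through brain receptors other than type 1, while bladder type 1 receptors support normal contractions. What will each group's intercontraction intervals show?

Valsartan blocks type 1 receptors, so it will leave the brain pathway you describe responsive to angiotensin II. Leakage into the blood would matter only if enough reached the bladder to weaken contractions. However, 10 nmol is about 4.4 μg, or 11 μg/kg, roughly a hundredth of a usual systemic dose. Even if it all eventually escaped, gradual entry, extensive plasma protein binding and clearance would make meaningful bladder blockade unlikely.

Expect little change after pretreatment alone. Once angiotensin II is given, intercontraction intervals should shorten with increasing dose to a similar extent in both groups, with valsartan providing no appreciable protection.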